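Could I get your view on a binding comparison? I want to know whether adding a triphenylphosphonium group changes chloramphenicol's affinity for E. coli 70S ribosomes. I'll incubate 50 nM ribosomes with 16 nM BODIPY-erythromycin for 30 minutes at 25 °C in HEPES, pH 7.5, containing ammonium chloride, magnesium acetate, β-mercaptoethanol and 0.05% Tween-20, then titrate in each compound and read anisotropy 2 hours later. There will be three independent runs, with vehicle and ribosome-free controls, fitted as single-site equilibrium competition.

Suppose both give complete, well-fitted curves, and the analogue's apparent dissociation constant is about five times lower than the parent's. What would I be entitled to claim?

BODIPY-erythromycin has high anisotropy when bound in the ribosomal exit tunnel and low anisotropy when free. Chloramphenicol binds at the adjacent peptidyl transferase centre, and the overlap need only make binding mutually exclusive for competition to report its affinity. The fit then accounts for the probe's own affinity and concentration.

Partial overlap could mislead if probe and competitor occupied the ribosome together, but that would typically leave a plateau above the free-probe anisotropy. Complete displacement to your ribosome-free baseline, with good single-site fits, argues against it. Any error in the probe's dissociation constant would scale both estimates similarly and largely cancel in their ratio.

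You can therefore claim that the triphenylphosphonium analogue binds E. coli 70S ribosomes about five times more tightly than chloramphenicol under these conditions, equivalent to roughly 4 kJ/mol of additional binding free energy. Report both apparent dissociation constants, with their uncertainty across the three runs, as measured by BODIPY-erythromycin displacement.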